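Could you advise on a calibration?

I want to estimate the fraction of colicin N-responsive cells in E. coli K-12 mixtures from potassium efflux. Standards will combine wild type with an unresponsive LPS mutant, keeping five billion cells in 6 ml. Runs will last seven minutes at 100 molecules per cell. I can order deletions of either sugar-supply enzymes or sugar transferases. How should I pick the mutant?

Your whole scale rests on one component contributing nothing. Systems labelled inactive often keep a little activity, which abundance can magnify. A high-copy plasmid built for T7 polymerase, for example, can exceed a protein's native level without that polymerase, possibly because the host's enzyme reads it.

Here the abundant thing is LPS, at about a million molecules per cell. Deleting the UDP-glucose supplier galU probably leaves enough receptor for your dose, and that mutant releases potassium almost like wild type. Your zero standard would read high and squash the calibration range.

Order a transferase deletion, because cutting a sugar's supply need not equal preventing its attachment. ΔwaaF is safest, and ΔwaaG also gives no efflux in runs this short. Don't choose from growth data, where ΔgalU and ΔwaaG both look partly sensitive. Before mixing anything, test the mutant alone at your dose and duration. Accept it only if it matches untreated cells in three independent runs.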